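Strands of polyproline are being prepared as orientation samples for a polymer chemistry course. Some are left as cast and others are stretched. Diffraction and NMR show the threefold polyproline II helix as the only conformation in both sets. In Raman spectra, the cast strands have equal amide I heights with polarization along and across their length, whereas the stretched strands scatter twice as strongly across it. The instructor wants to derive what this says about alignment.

Scattered intensities add, so P = (I∥ − I⊥)/(I∥ + I⊥) is an intensity-weighted average. For axial helices, with α supplying a fraction f of the signal and 3₁ the remainder,

P ≈ 0.71f − 0.73(1 − f).

This vanishes near f = 0.5 despite perfect alignment, which is why silks need checking at 1266, 1241 and 1416 cm⁻¹.

Here only the 3₁ form exists, so f = 0 and amide I can be read directly. Cast strands give zero, consistent with random orientation. Stretched strands give (1 − 2)/(1 + 2) ≈ −0.33, indicating partial lengthwise alignment.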